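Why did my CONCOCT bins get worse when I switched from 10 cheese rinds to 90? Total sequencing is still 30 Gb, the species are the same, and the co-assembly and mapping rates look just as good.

Most likely you have spread the reads too thinly. Each rind went from about 3 Gb to 0.33 Gb. The co-assembly sees the same total, but CONCOCT uses each sample's coverage separately. A 4 Mb genome at 0.1% of the reads now gets about 0.08x per rind, or only one read on a 2 kb contig. After CONCOCT adds pseudocounts and takes logs, those chance zeros and ones become 90 noisy dimensions that can swamp the useful signal. Shallow samples don't hurt every dataset, so check this on yours before paying for more sequencing.

I would keep the assembly and pool the samples for binning:

1. Group the rinds into 10 to 15 sets with similar communities, using taxonomic profiles or cheese type. Random grouping would average away the differences that separate genomes.
2. Merge the BAM files within each group and rebuild the coverage table, or simply sum the existing columns. No remapping is needed.
3. Rerun CONCOCT with the usual 10 kb chunks, then merge the chunks back into contigs. Try a 2,500 bp minimum as well as the default 1,000, since short contigs are noisiest.
4. Compare the number of good genomes using CheckM2, with BUSCO or EukCC for the yeasts and moulds, which look poor under prokaryotic scoring.

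If pooling restores the bins, particularly the less abundant ones, thin coverage was the problem. You can still get abundances for all 90 rinds from the original mappings.

If it doesn't, the next suspect is strain diversity, since 90 rinds can hold many more strains of the same species. Align your old good genomes to the new assembly and look for broken or duplicated regions and abundant species splitting across bins, which overall assembly statistics can hide. In that case, assemble each group separately, bin those assemblies and dereplicate with dRep at 95% ANI.

As a fallback, run MetaBAT2 and SemiBin2 on the pooled data and combine the bacterial results with DAS Tool. You could also try MetaGen on all 90 rinds unpooled, since it models raw read counts and so allows for chance zeros. If you sequence again, put the extra depth into a dozen contrasting rinds.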